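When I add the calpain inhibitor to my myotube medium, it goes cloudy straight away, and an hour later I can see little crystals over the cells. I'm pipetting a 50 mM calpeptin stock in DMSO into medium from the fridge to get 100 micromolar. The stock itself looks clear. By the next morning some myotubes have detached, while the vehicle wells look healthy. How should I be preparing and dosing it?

The calpeptin is precipitating when the concentrated DMSO stock hits cold medium. Crystals or the high dose could explain the detachment, so I'd fix the mixing and lower the concentration together.

Warm the medium to 37 °C, with your usual serum already in it if the experiment allows. Dilute the stock to 20 mM in dry DMSO, then add 10 µL to 10 mL of medium while swirling briskly. That gives 20 µM with 0.1% DMSO. Make it fresh, avoid intermediate dilutions in PBS, and exchange the medium gently down the well wall, since myotubes lift easily.

Try 5, 10, 20 and 50 µM with matched DMSO, pretreating for 30 to 60 minutes before any stimulus. Incubate a cell-free well at each dose, inspect at one hour and overnight, and drop any dose that crystallises. Choose the lowest that suppresses calpain activity, for example the 145/150 kDa alpha-II-spectrin fragments on a blot.

If myotubes still detach in clear medium, suspect the drug itself, which also inhibits cathepsins and some tyrosine phosphatases. Shorten exposure to two to six hours, or try MDL-28170 at around 10 to 20 µM, prepared the same way.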